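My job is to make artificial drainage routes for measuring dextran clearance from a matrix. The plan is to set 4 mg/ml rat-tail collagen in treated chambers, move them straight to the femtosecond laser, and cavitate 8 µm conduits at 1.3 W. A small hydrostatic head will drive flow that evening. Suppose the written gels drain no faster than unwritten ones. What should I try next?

More power or more pressure would be tempting, but both assume that the material can retain what I carve. I would be working it the moment it solidifies, and a structure able to carry its own weight may still be unable to keep an internal gap open.

My conduits would start full of gas. When that leaves a fresh gel, the walls come back together, probably because crosslinking is unfinished. I'd effectively be comparing two gels without drains, and might decide that small conduits contribute nothing to clearance.

So the first thing to change is gel age, since setting isn't enough to prepare collagen for cavitation. I'll hold the next batch hydrated for about 24 hours, controls included, and find the dose in that aged gel. After the bubbles have gone, I'll look for open lumens by reflectance and for end-to-end passage of 0.5 µm beads. Only then will I repeat the dextran measurement.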